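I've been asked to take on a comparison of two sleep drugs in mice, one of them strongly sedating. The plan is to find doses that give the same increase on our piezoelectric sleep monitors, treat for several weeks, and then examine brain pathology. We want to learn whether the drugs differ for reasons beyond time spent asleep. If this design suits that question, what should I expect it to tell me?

My sleep totals will come from a classifier reading movement and breathing, so each is real sleep plus an error. That error can vary by drug: in amyloid-model mice, high-dose doxepin inflates the total more than lemborexant does. I can't assume our pair behaves likewise, but matching totals could hide unequal sleep.

I therefore need EEG/EMG in a subset under vehicle and each drug, precise enough to exclude a substantial difference in sleep gained. I'll request implants. Without them, I'll write "piezo-estimated sleep" and leave duration open as an explanation.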